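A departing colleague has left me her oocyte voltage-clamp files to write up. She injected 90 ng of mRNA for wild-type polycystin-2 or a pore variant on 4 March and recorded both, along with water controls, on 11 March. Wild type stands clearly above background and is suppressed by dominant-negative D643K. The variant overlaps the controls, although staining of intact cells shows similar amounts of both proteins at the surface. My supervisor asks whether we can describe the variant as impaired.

Before interpreting a flat polycystin-2 trace, I ask whether a normal channel would have shown up under the same conditions. At three to five days after injection it would probably have been missed, even with 90 ng. A silent variant at that stage would tell me nothing, and I would have to repeat the work with a longer incubation.

Her dates are seven days apart, so that concern does not apply. The wild-type cells confirm that the wait was sufficient, and suppression by D643K argues against their current being simple leak. I can read this as an ordinary comparison with a functioning positive control.

I will take the end-of-step currents, subtract the mean of the matching water controls at each voltage and plot both constructs with confidence intervals. Similar surface staining points toward defective gating or conduction rather than failed delivery, although these data cannot separate the first two.

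My answer is yes. I will write that the variant reaches the oocyte surface but carries no detectable current under these conditions.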